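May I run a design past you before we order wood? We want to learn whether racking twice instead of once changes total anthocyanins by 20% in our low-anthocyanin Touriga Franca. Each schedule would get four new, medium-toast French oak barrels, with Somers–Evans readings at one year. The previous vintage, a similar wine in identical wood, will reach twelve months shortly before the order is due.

Hold the order. In year-old wine like yours, Somers–Evans anthocyanins have a barrel-to-barrel coefficient of variation (CV, standard deviation/mean) of 30–50%, ten times or so that of color intensity. For 80% power at 5% significance, each schedule needs about 2 × (2.8 × CV/20)² barrels. At 40%, that exceeds sixty.

First sample six matched barrels of the older vintage twice each. Run Somers–Evans in triplicate, putting each barrel's draws on separate days. Also run liquid chromatography, which can give CVs of 3–10% in other barrel-aged reds.

Keep Somers–Evans if its CV is around 10% or lower. Otherwise, if draws disagree as much as barrels, tighten handling and daily consistency and repeat. With agreeing draws, try chromatography if it alone is steady, and plan more barrels if neither is.

*"What makes the readings so uneven? Would knowing change your plan?"*

The cause isn't settled. The assay subtracts sulfite-resistant color from total pigment color, and a small remainder might magnify differences in oxygen entry or sample handling. The plan stands either way, because it checks both draws and barrels. Run the six, then order from the CV you get.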